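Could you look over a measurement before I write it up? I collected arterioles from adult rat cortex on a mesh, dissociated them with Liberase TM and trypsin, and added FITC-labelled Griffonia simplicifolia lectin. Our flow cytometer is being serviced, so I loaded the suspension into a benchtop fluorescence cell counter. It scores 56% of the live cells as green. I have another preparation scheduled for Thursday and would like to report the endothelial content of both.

Your green cells are probably vascular smooth muscle. Although this lectin marks endothelium in mouse brain, in rat arteriole digests like yours it binds smooth muscle and leaves CD31-positive endothelium unstained. Record the 56% as lectin-positive, presumptive smooth muscle.

Findings differ between laboratories, so on Thursday stain an aliquot with both lectin-FITC and anti-CD31-PE, using an instrument that resolves both colours. Look for two separate populations, since substantial overlap would mean the lectin alone cannot identify muscle. Calculate endothelial content from CD31, and confirm Acta2 and Myh11 enrichment in sorted green cells.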